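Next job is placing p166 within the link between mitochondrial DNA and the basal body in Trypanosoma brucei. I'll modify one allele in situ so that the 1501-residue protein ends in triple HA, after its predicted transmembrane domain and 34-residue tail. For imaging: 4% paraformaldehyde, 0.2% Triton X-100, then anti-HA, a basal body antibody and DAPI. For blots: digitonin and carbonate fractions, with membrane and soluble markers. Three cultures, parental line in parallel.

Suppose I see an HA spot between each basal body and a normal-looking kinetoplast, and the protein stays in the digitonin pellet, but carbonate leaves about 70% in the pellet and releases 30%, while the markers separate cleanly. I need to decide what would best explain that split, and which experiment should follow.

The best explanation is that p166 is an integral membrane protein, probably of the inner membrane, with a single anchor that partly yields to carbonate. Next, I'll delete just the transmembrane segment, keeping the tail and tag, and repeat the fractionation.

Single-pass mitochondrial proteins often extract partially, especially when the helix is only moderately hydrophobic, so 30% release doesn't require a separate soluble pool. The clean markers argue against poor fractionation, and the correctly placed spot argues against substantial mistargeting by the tag. If the helix holds p166 in the carbonate pellet, deleting it should shift most of the protein into the supernatant. Continued pelleting would instead point to retention within the insoluble attachment complex.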